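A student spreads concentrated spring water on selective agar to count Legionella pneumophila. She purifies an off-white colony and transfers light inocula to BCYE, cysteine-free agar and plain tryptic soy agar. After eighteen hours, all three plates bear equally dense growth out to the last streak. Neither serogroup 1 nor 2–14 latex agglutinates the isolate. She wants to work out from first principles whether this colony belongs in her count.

Paired plate results arise from differences in nutrition. Legionella normally needs added cysteine and takes days to form colonies, while many other water bacteria make enough of their own. Latex results arise separately, from antibodies binding surface antigens. An unrelated bacterium will therefore usually grow on both plates and leave the latex smooth.

Reversing that inference is safe only if L. pneumophila could not give the same observations. Some environmental strains come close, forming typical colonies, growing slowly and sparsely without cysteine, and reacting with neither reagent. It follows that this particular combination must be recorded as presumptive and resolved by mip qPCR or MALDI-MS.

The deciding observation is thus the speed and amount of growth. Even those unusual strains struggle when cysteine is withheld. The student's isolate grew densely within eighteen hours, and did equally well on plain tryptic soy agar, so it is a fast, undemanding organism. The ordinary interpretation holds. She should exclude this colony without further identification and assess the other colony types as usual.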